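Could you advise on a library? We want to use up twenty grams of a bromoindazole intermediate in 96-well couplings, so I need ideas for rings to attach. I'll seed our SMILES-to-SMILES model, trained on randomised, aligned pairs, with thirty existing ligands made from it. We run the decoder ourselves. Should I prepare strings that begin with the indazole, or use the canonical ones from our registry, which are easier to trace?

Your job has a fixed piece and a free piece, and the two formats may present them in opposite orders. Aligned training pairs often start identically, so a model producing one token after another is probably most faithful at the beginning and more inventive afterwards.

Canonical strings frequently start in a substituent, which for you could be the very ring you hope to replace. You risk getting familiar coupling partners on unfamiliar cores, none of which can be made from your bottle.

Take the first route and put the indazole at the front, keeping registry numbers alongside for tracing. Generate shuffled strings with RenumberAtoms and canonical=False, then use _smilesAtomOutputOrder to find one per ligand that really opens with the core atoms. As your core must not change, also hand its opening tokens to the decoder as though they were already generated. This needs no retraining, but make sure that the prefix leaves the coupling position open and includes none of the old partner. Sample a few thousand outputs per seed at temperature 1.2. Before doing all thirty, check on a few that this gives more distinct, usable indazoles than the registry strings do.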